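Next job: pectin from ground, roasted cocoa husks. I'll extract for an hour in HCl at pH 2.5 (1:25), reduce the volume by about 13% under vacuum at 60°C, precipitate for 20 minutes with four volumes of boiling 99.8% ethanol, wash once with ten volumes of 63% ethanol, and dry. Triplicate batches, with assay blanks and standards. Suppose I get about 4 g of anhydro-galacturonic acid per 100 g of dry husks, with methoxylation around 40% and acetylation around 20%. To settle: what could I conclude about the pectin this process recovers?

Let's follow the ester groups through the process. HCl releases pectin, but it can also hydrolyse methyl and acetyl esters and trim neutral side chains. At pH 2.5 we have only about 3 mM free acid, and removing 13% of the volume barely changes that. To have started above 50% methoxylation, we'd need to lose a fifth of the methyl esters, which is a lot for an hour at this acidity. The 60°C step is gentle, and the pH suppresses beta-elimination. Boiling ethanol could in principle make ethyl esters, but we have about 20% water, further diluted acid and only 20 minutes, so that should be negligible. Roasting may have changed the pectin, but it is part of our starting material.

Next we ask what the ethanol keeps and discards. At about 80%, it precipitates pectin along with some protein, other polysaccharides and brown phenolic material. The 63% wash removes sugars, acid and some short pectic fragments, while long chains stay insoluble. Because we express yield as galacturonic acid, those passengers don't count directly, although a sample blank is useful for their colour.

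Could small molecules pose as esters? Our 4 g is about 23 mmol of galacturonic acid, carrying about 9 mmol of methyl and 4.5 mmol of acetyl groups. Fermented cocoa contains free acetic acid, but it is volatile and stays mostly in the discarded liquids. Leftover ethanol would register in an alcohol oxidase methanol assay, but thorough drying should leave this a small contribution, and an unsaponified sample would reveal it.

We can conclude that this process recovers a low-methoxyl, appreciably acetylated pectin, at a modest yield of about 4% as anhydro-galacturonic acid. Low methoxylation suggests calcium-mediated gelation, though 20% acetylation is likely to weaken it. These figures describe the recovered fraction, and don't establish its purity, chain length or gel strength, or the composition of all the pectin in unroasted husks.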